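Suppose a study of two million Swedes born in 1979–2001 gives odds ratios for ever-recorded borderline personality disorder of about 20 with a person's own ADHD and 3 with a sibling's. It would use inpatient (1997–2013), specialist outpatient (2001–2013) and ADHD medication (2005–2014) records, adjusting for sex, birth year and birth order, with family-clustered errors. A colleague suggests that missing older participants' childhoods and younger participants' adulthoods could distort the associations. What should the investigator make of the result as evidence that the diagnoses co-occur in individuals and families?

Each recording step selects people as well as identifying diagnoses. The register windows miss childhood ADHD in older participants and later borderline diagnoses in younger ones. This concentrates the diagnoses at opposite ends of the cohort, weakening a crude association. Adjustment for birth year largely addresses that by comparing people observed over the same ages. Remaining missed diagnoses, if independent of the other condition, generally dilute the association, although older ADHD cases will disproportionately be persistent ones.

Specialist and prescription records also capture contact with psychiatry, where assessment for one disorder can uncover the other. That could inflate the individual odds ratio, but creating a value of 20 would require an enormous detection difference for a disorder that often prompts care in its own right. It is a weaker explanation still for a threefold association with another person's diagnosis. Family clustering corrects the standard errors without generating an association.

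The investigator should therefore accept the result as strong evidence that the recorded diagnoses co-occur in individuals and aggregate together in families. Incomplete coverage may shift the exact values, but is very unlikely to explain them away. They should be reported as associations between diagnoses recorded during those years, without treating them as lifetime estimates or proof of a specifically genetic link.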